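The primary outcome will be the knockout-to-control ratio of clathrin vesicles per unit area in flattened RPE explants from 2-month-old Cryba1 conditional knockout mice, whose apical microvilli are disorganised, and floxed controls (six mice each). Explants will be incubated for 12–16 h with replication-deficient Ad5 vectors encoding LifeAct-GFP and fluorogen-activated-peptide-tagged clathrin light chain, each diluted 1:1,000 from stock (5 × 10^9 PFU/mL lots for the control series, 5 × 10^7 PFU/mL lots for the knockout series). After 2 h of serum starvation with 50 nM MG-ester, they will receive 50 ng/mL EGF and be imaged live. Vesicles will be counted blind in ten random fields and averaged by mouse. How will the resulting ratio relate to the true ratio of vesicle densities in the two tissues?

Let's write down what we count: vesicles that carry the reporter. Labelling efficiency cancels from our ratio only if it is similar in both tissues.

Could disorganised microvilli change vector uptake? They could, in either direction, but we have a much larger, known difference. After the same 1:1,000 dilution, controls receive 5 × 10^6 PFU/mL and knockouts receive 5 × 10^4. Knockouts would need roughly a hundredfold better uptake to compensate, which is implausible.

Could both doses saturate? If we assume roughly 50,000 cells per explant and up to 1 mL of medium, we get at most about 100 PFU per control cell and one per knockout cell. After only 12–16 h, many knockout cells will be unlabelled or dim, and their vesicles will go uncounted. Random fields include those cells, and blinding cannot recover them. Selecting GFP-positive cells won't fix this, because GFP comes on a separate vector.

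So we should expect the measured ratio to fall below the true one, probably substantially, though not necessarily a hundredfold. We could see an apparent knockout deficit even with identical vesicle densities. We should use the same lots at matched PFU/mL, confirm comparable reporter expression, count per transduced cell area, and cross-check by staining endogenous clathrin.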